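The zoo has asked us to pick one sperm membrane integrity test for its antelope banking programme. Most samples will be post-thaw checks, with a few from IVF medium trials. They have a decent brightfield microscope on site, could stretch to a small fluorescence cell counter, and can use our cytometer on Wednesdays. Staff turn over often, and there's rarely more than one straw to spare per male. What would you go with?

I'd buy the small fluorescence counter and use SYBR-14 with propidium iodide (PI). Automated counting holds up best through staff changes, DNA stains distinguish sperm from egg yolk particles, and it works any day on a few microlitres, leaving most of the straw for motility and morphology.

Ask for a demonstration with thawed semen in your own extender first, because some counters miss objects as small as sperm heads. Then fix one protocol:

1. Thaw at 37°C for 30 seconds, empty the whole straw into a warm tube and mix gently.
2. Dilute 10 µL in warm HEPES-buffered saline with 0.1% BSA to the counter's range, usually 1 to 5 million/mL.
3. Stain with 100 nM SYBR-14 for 10 minutes at 37°C in the dark, then 12 µM PI for five minutes.
4. Count at least 400 sperm in each of two chambers, scoring any red cell as damaged. Reload if they differ by more than about seven points.
5. Save the images, and record motility and time since thawing, keeping that interval constant.

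For the IVF trials, check the images for clumps. Capacitating media can make motile sperm stick together, so any counter or cytometer that rejects clusters may underestimate viability. If clumped samples read well below their total motility, use a fixable viability dye, fix, and refrigerate in wash buffer for up to 48 hours, then disperse with Triton X-100 and Accumax for Wednesday's cytometry. This is a stallion method, so check it against motility in antelope first.

If the budget allows, a sperm-specific counter such as the NucleoCounter SP-100 is even easier to teach, with PI preloaded in cassettes, though each test costs more. If the purchase falls through, use eosin-nigrosin and score 200 cells under oil. It is cheap and leaves a slide for review, but depends more on the scorer and often reads higher, so don't pool results across methods. Hypo-osmotic swelling is less attractive because it really needs phase contrast, and thawed sperm may already have bent tails.

Keep your Wednesday cytometer slot for initial validation, using mixtures of live and freeze-killed sperm, and for quarterly checks. Finally, bank a large batch of straws from one bull ejaculate, so every new starter can train against a known value without spending antelope semen.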